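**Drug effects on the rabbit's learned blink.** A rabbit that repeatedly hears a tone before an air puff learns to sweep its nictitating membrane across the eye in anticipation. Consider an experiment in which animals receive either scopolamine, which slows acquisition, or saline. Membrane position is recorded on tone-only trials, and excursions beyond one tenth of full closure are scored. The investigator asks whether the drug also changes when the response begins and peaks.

Timing should be compared between responses of equal size. A low scoring criterion lets in slight, incidental movements, which weigh more heavily in a group producing few learned responses. They draw mean latencies toward the center of the scoring window and widen their spread, imitating a disturbed clock.

How often rabbits make such movements must be checked in each preparation by scoring stimulus-free intervals. A scatterplot of amplitude against latency shows them as low points with no preferred time.

Onset and peak are then each modeled as `latency ~ drug + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`. Amplitude is the individual trial's value, without centering by animal or treatment. Curvature calls for a spline, and the estimate is trustworthy only where the treatments overlap in amplitude.

The analyst next raises the criterion above the low points, without knowing treatment, and reexamines both latency and its coefficient of variation. An effect persisting in large, similar responses supports mistiming, whereas one that disappears may reflect poor acquisition. Because a drug can alter size and timing together, the unadjusted estimate is reported as well.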